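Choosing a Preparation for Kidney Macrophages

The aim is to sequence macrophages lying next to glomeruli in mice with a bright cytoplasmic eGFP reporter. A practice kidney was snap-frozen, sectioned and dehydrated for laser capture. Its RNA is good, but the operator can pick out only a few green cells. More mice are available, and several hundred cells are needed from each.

The likely cause is that soluble eGFP shows weakly after plain freezing. Adding aldehyde would compromise RNA recovery, so keep the next kidney unfixed. Flush the animal with phosphate-buffered saline followed by buffered 20% sucrose, and chill the organ overnight in 30% sucrose before freezing. Do not count on rescuing the specimen already frozen.

This treatment lets bright brain cells stay visible through ethanol and xylene, with RNA integrity numbers above 8. Kidney needs separate validation, so confirm that cells stand out against tubular autofluorescence once dry, and retest the RNA.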